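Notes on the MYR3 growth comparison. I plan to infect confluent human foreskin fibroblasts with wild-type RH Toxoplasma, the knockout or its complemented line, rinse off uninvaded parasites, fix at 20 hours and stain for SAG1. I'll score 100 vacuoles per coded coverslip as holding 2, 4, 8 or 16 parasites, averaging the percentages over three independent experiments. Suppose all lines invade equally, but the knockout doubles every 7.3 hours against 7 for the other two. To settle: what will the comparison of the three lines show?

Tachyzoites within a vacuole divide roughly in step, so vacuole size records the number of completed divisions. A small difference in doubling time shows up only in vacuoles that have just missed their latest division at fixation.

Ignoring any lag after invasion, 20 hours allows about 2.86 doublings for the wild type and complemented line, and 2.74 for the knockout. The gap is 0.12 of a doubling, or roughly 8% fewer parasites per vacuole. Put another way, the knockout reaches its third division about 54 minutes late, and about one vacuole in eight or nine falls one size class behind.

Is that enough to see? Counting 100 vacuoles gives a sampling error of roughly five percentage points in each major class, and invasion timing and monolayer condition add more variation. Averaging three experiments helps, but leaves the shift near the limit of detection.

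All three lines should therefore look much alike, with mostly 4 or 8 parasites per vacuole. The knockout may lean towards 4, but probably not significantly, despite its real defect. Such a result would exclude a large replication defect without establishing normal growth.

To resolve a difference this small, I should compete the knockout against each of the other lines over serial passages and follow the ratios by qPCR. A week allows about 24 doublings against 23, so the knockout's ratio to its competitor should roughly halve each week.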